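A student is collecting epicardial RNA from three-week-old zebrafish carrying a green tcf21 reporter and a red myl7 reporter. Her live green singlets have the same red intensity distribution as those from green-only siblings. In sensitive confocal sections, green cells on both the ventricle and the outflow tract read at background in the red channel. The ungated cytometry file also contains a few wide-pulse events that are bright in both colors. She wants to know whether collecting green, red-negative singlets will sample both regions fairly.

The answer follows from how cells get from the heart into the tube.

Start with V epicardial cells on the ventricle and O on the outflow tract. Dissociation mixes them and erases their positions. If both are recovered equally, the outflow tract contributes a share O/(O+V).

Next, apply a red cutoff. If it rejects a fraction f of the ventricular cells and spares the others, (1−f)V ventricular cells remain. The outflow tract share becomes O/[O+(1−f)V]. A color gate thus becomes an anatomical filter whenever one region carries more of that color.

This can happen at 96 hours post fertilization in tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae, where some ventricular epicardial cells are faintly red. If the regions were equally abundant and f were one half, the outflow tract would rise from half of the sample to two thirds. General epicardial markers would miss the change because both regions express them. In such hearts, the faintly red cells should be located by imaging and kept.

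Everything therefore depends on f. Evidence for the faint signal is limited to that reporter pair and age, so other material needs two direct checks. Compare red intensity in all live green singlets with a green-only control, and inspect individual optical sections from each region with enough sensitivity to see dim signal.

The student already has both answers. Her singlets match the control, and her ventricular epicardium is at background in the intact heart. With f effectively zero, the second expression reduces to O/(O+V), and the cutoff leaves the regional balance unchanged. The bright events with wide pulses behave like ordinary aggregates.

She should sort as planned. She can set thresholds with nonfluorescent and single-color hearts, select live singlets, and collect the green, red-negative cells. The usual check for enriched epicardial markers and depleted sarcomeric transcripts then confirms purity.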